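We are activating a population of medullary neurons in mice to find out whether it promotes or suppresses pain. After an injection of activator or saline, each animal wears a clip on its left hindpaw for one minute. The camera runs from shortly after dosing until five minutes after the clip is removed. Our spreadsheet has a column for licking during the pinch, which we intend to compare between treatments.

Start with the clip period, of length T. Let L be licking seconds, S shaking seconds and B their overlap. Time spent in either behavior is R = L + S − B, which cannot exceed T. Therefore:

L = R − (S − B).

Licking can thus fall because responding falls or because shaking takes more of the minute. Relief and heightened pain can give the same L, so you must also measure S. Mark every episode's start and end, reporting seconds and bouts.

After removal, sensitized mice can keep licking while controls soon settle. This gives three outcomes to prespecify: shaking during pinch, licking during pinch, and licking over the following five minutes.

More shaking plus prolonged later licking indicates heightened pain even when L drops. Infer relief only when responding falls without replacement and movement is intact. Check the baseline for behavior caused by dosing alone.

R/T is an unvalidated summary that hides switching, so always show its components. Competition is likely but not directly tested. Check it by plotting S against L per mouse and inspecting bout timelines.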